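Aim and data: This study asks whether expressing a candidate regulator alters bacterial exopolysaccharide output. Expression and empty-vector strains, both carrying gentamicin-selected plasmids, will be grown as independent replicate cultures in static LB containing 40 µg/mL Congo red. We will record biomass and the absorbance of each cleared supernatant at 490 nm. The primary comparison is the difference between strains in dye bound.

Gentamicin will be excluded from all assay cultures and controls. Selection will end with the overnights, which will be pelleted, resuspended in drug-free LB, and diluted to OD600 0.05. Continued selection could precipitate Congo red, producing a loss indistinguishable from binding. We will not attempt a correction using gentamicin blanks, because they cannot restore soluble dye and may not match precipitation in the presence of cells.

The outcome will be percent bound, defined as 100 × [1 − (S − B)/C]. Here S, B, and C are supernatant absorbances from the test culture, its dye-free equivalent, and cell-free dye medium incubated alongside them. Values will be normalized to biomass if the strains grow differently.

Two conditions will govern acceptance of a run. First, since precipitation has been described without being quantified, we will compare cell-free medium with and without each supplement. The chosen formulation must yield neither red sediment nor diminished absorbance. Second, we will estimate plasmid retention as selective divided by nonselective endpoint colony counts. Marked or unequal loss will prompt a repeat with a shorter incubation.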